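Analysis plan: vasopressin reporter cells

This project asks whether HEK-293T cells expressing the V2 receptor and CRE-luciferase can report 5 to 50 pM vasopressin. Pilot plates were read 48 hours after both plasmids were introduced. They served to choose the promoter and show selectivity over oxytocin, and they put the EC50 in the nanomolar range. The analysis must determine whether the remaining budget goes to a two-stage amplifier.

The decision will rest on a selected pool with integrated receptor. Pilot EC50 values will not count, because transient co-transfection can understate sensitivity by two orders of magnitude or more. DNA titration will not substitute, since it leaves the suspected cause, variable copy number, in place.

We will deliver the constitutive receptor by Sleeping Beauty transposition, select for about ten days with an untransfected kill control, and then transfect the reporter. The pool, transient co-transfectants and receptor-free cells will share reporter, medium and timing. Each will receive vehicle and 1 pM to 10 µM vasopressin in triplicate for 24 hours.

We will fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), for concentration c and Hill slope h, require both plateaus, and compare log EC50 across independent runs. No correction factor will be applied, because the shift is not established for this receptor.

Passing requires graded responses over 5 to 50 pM above the vehicle mean plus three standard deviations. Marginal performance triggers clone screening. Amplification is funded only if stable cells fail.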